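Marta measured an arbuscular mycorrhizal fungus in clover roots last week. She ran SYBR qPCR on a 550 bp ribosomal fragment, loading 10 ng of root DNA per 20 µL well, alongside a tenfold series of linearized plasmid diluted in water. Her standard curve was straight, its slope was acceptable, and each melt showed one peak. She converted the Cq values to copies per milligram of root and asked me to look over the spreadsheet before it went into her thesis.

Marta's counts may be several times too high. Her standards hold almost no DNA, and with long products such wells can amplify less efficiently than DNA-rich ones, even when the standard curve looks fine. She should rerun with non-target DNA, such as pUC19, at 0.05 ng/µL final in the master mix for every well. For both runs, she should fit log10 baseline-corrected fluorescence against cycle over each well's four to six exponential cycles. Efficiency is 10^slope − 1, and roots and standards should agree. Evidence is limited, so this comparison matters.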